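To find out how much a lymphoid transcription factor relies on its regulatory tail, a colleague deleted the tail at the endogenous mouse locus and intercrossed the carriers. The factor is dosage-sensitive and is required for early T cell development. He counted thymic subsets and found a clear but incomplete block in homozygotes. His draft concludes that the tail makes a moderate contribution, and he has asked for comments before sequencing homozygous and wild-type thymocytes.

A partial block arises from the combination of how well each molecule works and how many molecules the cell makes. When a deleted tail normally helps shut down its own gene, the mutant protein can reach two to three times the usual level. Some cells may then get through a stage they would fail at normal dosage. His counts cannot distinguish a moderately useful tail from an essential one whose loss is partly offset.

The main revision is to obtain a null allele now and let measured protein determine the comparison. Mating Δ/+ to +/− gives Δ/−, +/−, Δ/+ and +/+ littermates, each at one quarter. He should keep the intercross running for Δ/Δ and add complete-loss animals, using conditional deletion if the null is lethal.

Sequencing should follow intracellular staining of matched thymocyte stages with an antibody to a surviving part of the protein. From the geometric mean signals, he should compute R = (mutant − null)/(wild type − null). An increase in both transcript and protein would point toward feedback.

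For the principal flow and RNA-seq comparisons with +/+, he should take Δ/− or Δ/Δ according to which R is closer to one. Expect Δ/− if homozygotes have at least about twice the normal protein. A slight excess calls for comparing Δ/− with +/− as well, since a single copy may supply too little. With no change in protein, his present design stands.

He should count subsets in both mutants. A tighter block with less protein in Δ/−, while +/− stays close to normal, would support compensation. If Δ/− also overexpresses, even that block may be an underestimate.

Before scaling his results to the null effect, he should sort arrested cells without factor-regulated markers and compare their global expression or chromatin. An earlier arrest in nulls would enlarge the denominator. Null-only genes belong in their own category, as either stage or preserved function could explain them.

Some outcomes may be indifferent to dosage. Support for this approach comes from one factor, where lost self-repression was not directly shown, so he needs the abundance measurement for his own allele.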